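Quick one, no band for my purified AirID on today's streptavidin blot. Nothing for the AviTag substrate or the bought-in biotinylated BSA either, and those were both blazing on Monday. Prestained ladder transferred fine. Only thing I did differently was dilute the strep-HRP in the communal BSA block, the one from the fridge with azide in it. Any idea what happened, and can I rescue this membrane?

It was almost certainly the azide, which inhibits HRP. Your blank positive controls point to failed detection, so this says nothing bad about your AirID, and the membrane should be recoverable.

- Wash it in TBST four times for 10 minutes each. You don't need to strip it first.
- Add fresh strep-HRP at Monday's dilution in azide-free BSA/TBST for an hour, then wash and develop. Avoid milk, which contains biotin.
- If it stays blank, mix a little diluted fresh conjugate with ECL and image it. No light means one of those reagents has failed.

Judge the rescue by the AviTag and BSA bands, since unfused AirID generally shows no band of its own even when active. If they return only faintly, the inactivated conjugate is probably occupying the biotin. It is very hard to strip off, so rerun the gel, especially if you need to quantify anything.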